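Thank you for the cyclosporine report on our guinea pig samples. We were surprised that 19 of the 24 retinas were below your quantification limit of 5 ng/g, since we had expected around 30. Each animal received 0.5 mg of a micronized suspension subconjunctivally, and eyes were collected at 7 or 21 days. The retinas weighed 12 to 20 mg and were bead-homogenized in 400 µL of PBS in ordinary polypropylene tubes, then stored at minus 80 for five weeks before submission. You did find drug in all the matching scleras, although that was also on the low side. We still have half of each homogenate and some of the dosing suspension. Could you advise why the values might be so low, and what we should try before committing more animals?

The likeliest explanation is that retinal exposure really was low, compounded by dilution and adsorption during preparation. Cyclosporine dissolves slowly, and much of what crosses the sclera is cleared by the choroid. However, the low scleral values make it worth excluding handling losses and underdosing first, and neither check needs more animals.

Cyclosporine in PBS sticks to plastic, beads and tissue debris. Your preparation also diluted the retinas roughly 20 to 35 times, so even 30 ng/g would give only about 1 ng/mL. Please keep the remaining homogenates frozen in their current tubes, and tell us whether they were ever centrifuged or transferred. We suggest extracting a few in those tubes, including some previously quantifiable samples, by adding internal standard and three to four volumes of acetonitrile, vortexing and sonicating, then concentrating the supernatant. A substantial increase would indicate drug on the walls or in settled debris.

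That cannot recover drug discarded with the beads, so also spike blank retina at 30 ng/g and take it through your whole procedure, comparing it with blank extract spiked at the end. If recovery is poor, homogenize future samples directly in a small volume of solvent with internal standard. Degradation over five weeks at minus 80 is unlikely.

Next, check the delivered dose, since micronized cyclosporine can clump and remain in the syringe. Assay the well-mixed suspension and several mock doses expelled into solvent in glass vials, using the original needle type and timing. Delivery well below 0.5 mg calls for better wetting and resuspension before each injection. Check the dosing records for reflux and injection volume too. A large, dilute bleb of slowly dissolving particles can give retinal levels several times lower than the same dose in a compact deposit, possibly because spreading increases loss to conjunctival blood vessels and lymphatics.

If recovery and delivery are both above about 80%, treat the low levels as real, especially if the five quantifiable retinas were from day 7. We would then run a small pilot at days 1, 3 and 7, collecting choroid and the residual depot as well, and pooling retinas if necessary. The volume effect is uncertain for cyclosporine, so if yours was large, say 100 µL, compare it with the same drug and excipient masses in the smallest volume you can deliver reproducibly, perhaps 10 µL. Low levels despite a compact, largely undissolved depot would favor improving dissolution over raising the dose.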